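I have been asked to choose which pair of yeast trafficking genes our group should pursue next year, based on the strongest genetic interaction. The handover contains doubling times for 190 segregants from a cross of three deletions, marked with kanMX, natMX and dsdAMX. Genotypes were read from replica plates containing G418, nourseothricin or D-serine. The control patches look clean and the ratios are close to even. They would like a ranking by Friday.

Growth on D-serine can misreport genotype much more often than growth on antibiotics. Two of my three pairs involve that marker, so miscalls could weaken or invent their interactions and reorder my ranking. Clean controls cannot vouch for every progeny background, and opposite mistakes cancel in the ratios. Before ranking anything, I will run colony PCR on all 190 phenotyped stocks, with primers giving different band sizes for dsdAMX and the native gene. Evidence on typical error rates is thin, so I will tally our own mismatches, retest them from single colonies, and rank using confirmed genotypes.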